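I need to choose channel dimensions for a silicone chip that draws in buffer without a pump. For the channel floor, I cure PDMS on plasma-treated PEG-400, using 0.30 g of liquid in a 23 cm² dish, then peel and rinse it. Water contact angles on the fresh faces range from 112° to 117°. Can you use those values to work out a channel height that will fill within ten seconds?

Contact angles on such castings depend on how deep the PEG was. Yours was about 115 μm deep, and above roughly 50 μm the plasma-made skin fails, probably for lack of support from the dish. You have measured essentially bare silicone, and resizing a hydrophobic channel will not make it fill itself.

Remake the floors using 20–30 μm of PEG. Flood an activated, tared dish and vacuum-drain it inverted at 35°, starting with an hour, until 51–78 mg remains. Treat, cast and remeasure, then size the channels using the angles of all their walls.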